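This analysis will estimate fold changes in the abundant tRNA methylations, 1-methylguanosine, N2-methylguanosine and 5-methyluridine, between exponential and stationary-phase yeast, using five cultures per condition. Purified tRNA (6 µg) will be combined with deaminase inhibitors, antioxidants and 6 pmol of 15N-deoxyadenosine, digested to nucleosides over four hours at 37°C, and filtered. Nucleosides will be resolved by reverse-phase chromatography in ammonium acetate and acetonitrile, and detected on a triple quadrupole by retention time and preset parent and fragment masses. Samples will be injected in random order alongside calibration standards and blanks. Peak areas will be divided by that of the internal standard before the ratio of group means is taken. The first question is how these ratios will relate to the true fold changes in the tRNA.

Let's start with what nucleoside mass spectrometry relies on: RNA that digests completely, products that survive digestion, and enough of each to stand above background. Yeast tRNA suits it well. These three methylated nucleosides are stable through four hours at 37°C, and their methyl groups sit on the base, so they don't confer the nuclease resistance that ribose methylation can.

Could solvent or instrument ions masquerade as our analytes? We have roughly 240 pmol of tRNA in 6 µg, and each modification occurs in a substantial fraction of molecules, giving something like 100 to 250 pmol per digest. Even a small injected portion is far above ordinary detection limits, including for the less readily ionised 5-methyluridine. A constant background would pull ratios towards one, but even at a tenth of the lower signal it would only turn a twofold change into about 1.9-fold. It would also need to match the retention time, parent mass and fragment mass while escaping notice in the blanks. That is very unlikely here.

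We should also ask whether each peak responds proportionally. The two methylguanosines share a mass transition, but reverse-phase chromatography can separate them, and the standards will confirm both separation and linear range. Our labelled deoxyadenosine corrects for injection and general sensitivity, though not for suppression specific to each retention time. With equal masses of purified tRNA in the same digestion mixture, that suppression should be similar between groups. Each analyte's response factor then cancels when we divide one group mean by the other, and random injection order keeps drift from following growth phase.

So we should expect the ratios to match the true fold changes closely, within ordinary measurement error and without appreciable systematic inflation or compression. They describe each modification per unit mass of total tRNA, which can reflect changes in either site occupancy or the mix of tRNA species.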